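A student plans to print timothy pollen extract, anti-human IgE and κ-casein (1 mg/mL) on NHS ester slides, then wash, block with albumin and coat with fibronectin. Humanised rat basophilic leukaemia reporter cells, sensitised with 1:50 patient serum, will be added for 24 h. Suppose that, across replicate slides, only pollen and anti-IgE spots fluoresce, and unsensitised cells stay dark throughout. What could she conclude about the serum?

She could conclude that the serum contains IgE that recognises timothy pollen and can trigger cell activation, with no functional κ-casein-specific IgE detectable at this dilution.

The cells capture serum IgE on their humanised FcεRI receptors and switch on the reporter when that IgE is cross-linked. The anti-IgE spots show that the cells were loaded and able to respond. The dark unsensitised cells show that the pollen response requires serum.

Could the reactive coating have produced the pattern? If it activated cells, fluorescence would not be confined to two kinds of spot, and remaining esters are blocked or hydrolysed before cells arrive. To hide a casein response, it would have to mask nearly all the relevant epitopes. Coupling occurs through different amines on different molecules, and κ-casein is a flexible protein with largely linear epitopes, so this is unlikely.

The result therefore indicates sensitisation to timothy pollen. Whether the patient has clinical hay fever depends on their symptoms, and the casein result applies only to that one milk protein.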